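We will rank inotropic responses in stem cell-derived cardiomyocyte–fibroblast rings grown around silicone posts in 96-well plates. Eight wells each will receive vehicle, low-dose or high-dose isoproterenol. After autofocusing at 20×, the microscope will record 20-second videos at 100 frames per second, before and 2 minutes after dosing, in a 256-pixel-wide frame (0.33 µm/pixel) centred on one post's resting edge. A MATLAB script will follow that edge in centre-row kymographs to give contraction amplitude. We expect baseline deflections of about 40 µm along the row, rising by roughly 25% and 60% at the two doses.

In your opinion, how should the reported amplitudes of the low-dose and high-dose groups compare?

Kymograph tracking works well for small displacements, such as those of single cells, where the edge stays in view throughout the beat. These posts move much further. The frame is 256 × 0.33, or about 84 µm, wide, and centring it on the resting edge leaves only about 42 µm in the direction of contraction.

A 40 µm baseline just fits. The expected peaks of 50 and 64 µm overshoot by about 8 and 22 µm, so the edge leaves the frame at both doses. The script will then stick at the boundary, drop those frames or follow another feature. Sampling speed is a minor concern, since 100 frames per second resolves a twitch adequately.

The two groups should therefore report nearly the same amplitude, about 42 µm or roughly 5% above baseline, with flattened peaks or tracking errors. The true difference will be hidden, and some baseline recordings will clip too. Before recording, the resting edge should be placed near one side to allow about 75 µm of travel or, preferably, the field should be doubled with a 512-pixel frame or a 10× objective. A high-dose well should confirm that the whole excursion stays visible.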